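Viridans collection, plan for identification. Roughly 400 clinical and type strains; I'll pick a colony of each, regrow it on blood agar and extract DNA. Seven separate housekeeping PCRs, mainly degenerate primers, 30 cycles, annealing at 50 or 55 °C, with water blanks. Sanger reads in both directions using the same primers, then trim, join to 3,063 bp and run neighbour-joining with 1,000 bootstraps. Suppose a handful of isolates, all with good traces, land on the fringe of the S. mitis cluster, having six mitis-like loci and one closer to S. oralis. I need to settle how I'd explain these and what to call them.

I'll call these isolates S. mitis, noting that each carries an S. oralis-like allele at one locus. The most likely explanation is homologous recombination, in which an ancestor acquired all or part of that gene from S. oralis or a close relative.

These streptococci are naturally transformable, share the mouth and throat, and are similar enough to exchange housekeeping genes. A few mosaics among 400 strains are to be expected. One locus supplies about a seventh of the concatenated sequence, so an imported allele that differs by, say, 7% adds roughly 1% to the distance from typical S. mitis. That would pull an isolate towards the edge of the cluster, and perhaps lower local bootstrap support, while the other six loci keep it with its species.

Could I instead have joined genes from two organisms in a mixed culture? Each DNA preparation comes from a regrown single colony, which already makes that uncommon. More tellingly, the degenerate primers are meant to amplify both species, so an appreciable mixture should give double peaks at the many positions where they differ. To produce my result, S. mitis would have to dominate six reactions completely and S. oralis dominate the seventh just as completely. Primer bias can skew a mixture, but such a clean reversal in several isolates is far less plausible than ordinary recombination. With good traces in both directions, I have no reason to hold up the identifications for repurification.

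I'll keep these isolates in the concatenated tree and use the single-gene trees to record which locus is discordant in each. Their fringe position doesn't warrant a new species or an intermediate category. The entry for each will read: "S. mitis by seven-locus sequence analysis, with an S. oralis-like allele at [locus], probably acquired by recombination."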